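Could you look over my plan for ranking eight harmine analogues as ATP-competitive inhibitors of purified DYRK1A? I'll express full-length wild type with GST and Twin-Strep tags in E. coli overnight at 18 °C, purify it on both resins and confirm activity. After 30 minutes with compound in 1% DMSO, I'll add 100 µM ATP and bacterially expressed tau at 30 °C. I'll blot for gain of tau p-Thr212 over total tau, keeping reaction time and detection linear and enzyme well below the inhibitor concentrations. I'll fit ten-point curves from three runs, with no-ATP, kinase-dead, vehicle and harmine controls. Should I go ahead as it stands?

A kinase made in bacteria first raises the question of activation. DYRK1A autophosphorylates its activation-loop tyrosine as it folds, so it needs no upstream mammalian kinase, and you are confirming activity anyway. That maturation happens before your compounds are added, so you will be measuring inhibition of the mature enzyme, as intended. The full-length protein is prone to clipping in E. coli, but cool expression and two affinity steps should help, and any remaining active fragments would be common to all eight comparisons.

The substrate could be a difficulty if Thr212 required priming or arrived already phosphorylated. DYRK1A phosphorylates that site directly, however, and bacterial tau starts essentially unmodified. Your no-ATP control shows antibody binding to unphosphorylated tau, while the kinase-dead control covers contaminating activity. Harmine and its relatives fluoresce, which can distort plate assays, but electrophoresis and washing separate them from the signal you read.

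Next there is the ATP concentration. At 100 µM, competition will put the IC50 values above the underlying inhibition constants. For compounds competing at the same site, that shift is the same factor for each, so their order is preserved. The order could collapse if the best analogues simply titrated the enzyme, but keeping enzyme well below inhibitor prevents that. Thirty minutes of preincubation should be ample for small reversible binders of this type, and linear reaction conditions keep the comparison fair. The experiment ranks potency without itself proving the competitive mechanism, which is all your question requires.

Finally, blots are less precise than some kinase readouts, so very similar analogues may finish tied. With linear detection, normalisation to total tau, ten concentrations and three runs, you should resolve differences large enough to guide the chemistry, and harmine provides a common reference between runs.

Yes, go ahead as it stands. I'm confident this design will give you a sound ranking under the stated conditions, and I see nothing that needs adding.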